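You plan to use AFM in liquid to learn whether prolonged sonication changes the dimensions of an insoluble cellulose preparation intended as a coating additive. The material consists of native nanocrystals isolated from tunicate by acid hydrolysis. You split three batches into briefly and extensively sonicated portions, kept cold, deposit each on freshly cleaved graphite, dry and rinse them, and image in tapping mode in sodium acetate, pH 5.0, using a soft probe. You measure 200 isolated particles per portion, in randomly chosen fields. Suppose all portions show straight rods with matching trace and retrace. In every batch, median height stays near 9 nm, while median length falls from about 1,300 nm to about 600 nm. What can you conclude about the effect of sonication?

We have two measurements to explain. Median length falls by a little more than half, while median height stays near 9 nm, and the pattern repeats in three batches, each compared with itself. Let us see whether anything besides breakage would produce that.

The probe comes first, since a blunt tip enlarges lateral dimensions. It might add tens of nanometres, however, and we need to explain seven hundred. Matching trace and retrace also argue against dragging, and a soft probe is unlikely to cut stiff crystalline cellulose.

Could the rods be graphite steps? Those can look very straight, but they separate terraces at different levels. They would not normally appear as isolated objects with two ends, and their length could not depend on how you treated the suspension.

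Drying and rinsing deserve more thought, because they determine which particles remain for counting. Some selection by size is possible, so the surface medians may differ from those in suspension. Yet both portions received identical handling, and fields were chosen randomly. Selection alone would have to shift strongly with treatment in every batch. Native crystalline cellulose should neither dissolve nor swell appreciably in this mild buffer, and keeping it cold makes heat damage unlikely.

Perhaps sonication merely separated bundles. In that case, I would expect the briefly treated particles to be taller or to show stepped outlines. Straight rods of unchanged height fit much better with fracture across the long axis. Height does not tell us width, though, so some sideways splitting could go unnoticed.

I would conclude that prolonged sonication shortens these nanocrystals to roughly half their median length, most likely by breaking them across, without detectably changing their height. Report the result as applying to deposited, isolated particles, with the three batches as your replicates. I am quite confident about the shortening, while its effect on coating performance is something these images cannot settle.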